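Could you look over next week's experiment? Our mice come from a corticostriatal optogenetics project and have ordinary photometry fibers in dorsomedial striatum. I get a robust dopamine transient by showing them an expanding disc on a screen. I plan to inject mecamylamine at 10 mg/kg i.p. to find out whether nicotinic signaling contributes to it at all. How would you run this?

A rushed write-up might attribute any reduction to striatal receptors, which an injection cannot locate. Your question is broader, so your design fits. Systemic dosing risks a false negative when dopamine is triggered by optogenetic excitation of cortical terminals, and that calls for infusion at the recording site. Your disc is a visual stimulus, so keep your implants and inject as planned.

Present identical discs before and after mecamylamine or saline, counterbalancing the days. Calculate the percentage of the baseline peak remaining, then compare treatments within each mouse to allow for habituation.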